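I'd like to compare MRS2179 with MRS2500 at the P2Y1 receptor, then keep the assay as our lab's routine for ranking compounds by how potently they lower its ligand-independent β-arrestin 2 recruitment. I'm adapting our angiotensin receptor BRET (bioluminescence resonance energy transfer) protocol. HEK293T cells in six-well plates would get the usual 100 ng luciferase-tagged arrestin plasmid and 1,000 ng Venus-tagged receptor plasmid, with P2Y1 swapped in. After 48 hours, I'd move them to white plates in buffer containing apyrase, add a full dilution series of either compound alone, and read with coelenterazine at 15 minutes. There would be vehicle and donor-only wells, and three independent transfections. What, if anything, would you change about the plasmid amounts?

Let's see what the tenfold excess of receptor plasmid does here. You're looking for a fall in basal BRET, so you need a good share of the arrestin already recruited. Scarce donor and plentiful receptor favour that, whereas adding arrestin or cutting receptor would probably shrink the window.

High expression also brings bystander BRET, though. That should mostly add a constant floor to each curve, affecting the percentage decrease without moving the midpoint. Both compounds get the same transfected cells, and receptor abundance has little time to change in 15 minutes, so I don't see that reordering them.

Could the basal signal really come from released ADP acting on all that receptor? That would be a serious worry with P2Y1, but you already have apyrase. And apyrase attacks phosphoanhydride bonds, which these two bisphosphates lack, so it shouldn't consume your compounds.

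What about the receptor soaking up ligand? MRS2500 binds at around a nanomolar, so that deserves a number. Suppose a well holds 50,000 cells with a generous million receptors each, in 100 µL. That's about 0.8 nM of sites, which would add roughly 0.4 nM to the half-maximal concentration. It could modestly understate the potency of MRS2500, but MRS2179 is expected to be tens to a hundred times weaker. Depletion also compresses differences between very tight binders without reversing their order, so it doesn't undermine a ranking.

P2Y1 may not express exactly like the angiotensin receptor, and the size of its basal window is still unmeasured. But your dilution series against vehicle will show that directly, and the three transfections will show whether the order holds. A separate plasmid titration has no specific problem to solve.

I'd keep 100 ng of arrestin plasmid and 1,000 ng of receptor plasmid, and run it as planned.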